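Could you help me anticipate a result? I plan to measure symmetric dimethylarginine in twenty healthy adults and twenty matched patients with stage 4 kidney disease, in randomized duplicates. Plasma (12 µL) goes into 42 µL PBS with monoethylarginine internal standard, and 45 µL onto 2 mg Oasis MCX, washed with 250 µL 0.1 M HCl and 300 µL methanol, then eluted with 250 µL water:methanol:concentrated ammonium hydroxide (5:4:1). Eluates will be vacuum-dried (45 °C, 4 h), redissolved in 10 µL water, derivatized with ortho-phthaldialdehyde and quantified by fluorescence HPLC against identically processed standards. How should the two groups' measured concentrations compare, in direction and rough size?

I start in the blood, where symmetric dimethylarginine (SDMA) arrives from protein turnover and leaves mainly through the kidneys. Stage 4 disease cuts filtration to roughly a quarter of normal, so it should accumulate substantially.

The loaded aliquot represents 10 µL of plasma, or roughly 5 pmol of SDMA in a healthy person. Could it escape during extraction? Sodium competes for this small sorbent bed, so some breakthrough is possible, but SDMA is a strongly basic organic cation and should be preferentially retained. The acid wash makes it doubly charged, and methanol removes lipids without breaking that ionic hold. Ammonia then brings its net charge near zero and releases it. Monoethylarginine is an isomer with very similar charge behaviour, so losses should largely cancel, and the processed standards correct any consistent recovery difference. To erase the expected contrast, recovery relative to the internal standard would have to fall by roughly two thirds in patients alone. I find that implausible, since both groups' diluted samples carry almost the same salt load.

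Next comes drying, which SDMA tolerates and which removes ammonia that would otherwise react with the ortho-phthaldialdehyde. Redissolving in only 10 µL may leave some material on the walls, but it leaves internal standard in proportion. The fluorescent derivatives decay, though consistent injection timing makes that common to samples and standards.

I therefore expect the patients to measure about threefold higher: roughly 1–2 µM, against roughly 0.4–0.6 µM in healthy adults, with little or no overlap.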